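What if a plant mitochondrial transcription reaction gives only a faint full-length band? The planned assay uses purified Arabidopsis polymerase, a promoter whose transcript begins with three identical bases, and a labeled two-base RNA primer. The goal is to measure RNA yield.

Compare primers first. With human mitochondrial proteins at the light-strand promoter, given one nucleotide, the dinucleotide slips or dead-ends, the +2 to +4 trimer primes poorly, and the +1 to +3 trimer works well. Similar behavior could weaken your band, but the plant enzyme may differ. Test equal amounts of all three labeled primers separately for 10 minutes with all four nucleotides. Expect the shifted trimer's product to be one base shorter. If none gives full-length RNA, check the start site and run an unprimed reaction with labeled nucleotide. Otherwise, take whichever gives the most correctly sized RNA, or any if they tie.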